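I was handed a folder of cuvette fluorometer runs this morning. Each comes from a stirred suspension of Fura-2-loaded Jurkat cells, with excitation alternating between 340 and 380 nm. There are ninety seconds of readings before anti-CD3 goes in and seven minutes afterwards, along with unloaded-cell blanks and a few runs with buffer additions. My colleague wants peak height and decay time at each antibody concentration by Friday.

My first instinct is to subtract the starting ratio, but that assumes both signals fade together. Using a cuvette does not guarantee it. Any mismatch will tilt the trace and particularly distort decay times at low doses.

I will subtract the blanks and form ratios. The suspension already averages over cells, so I can fit D(t) = a·exp(−bt) directly to each run's first ninety seconds, permitting a rise or a fall. Including the last minute is tempting, but calcium entry can persist in these cells, and I would be removing real signal.

Then I will extrapolate, calculate R(t)·D(0)/D(t) and only afterwards subtract the resting mean, ignoring values outside two standard deviations. I can read the peak and fit an exponential decline from there, with a plateau term if the residuals call for one.

I have no individual nonresponders, so the buffer runs must test the extrapolation by staying flat after the same treatment. I should also vary b within its error. If the projected drift is negligible beside the weakest response, plain subtraction will do.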